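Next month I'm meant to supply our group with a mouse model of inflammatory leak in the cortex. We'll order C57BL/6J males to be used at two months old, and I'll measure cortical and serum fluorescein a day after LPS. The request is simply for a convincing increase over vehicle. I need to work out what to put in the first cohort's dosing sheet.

Before raising any dose, I'll compare 2 mg/kg on two consecutive evenings with 3 mg/kg given once. The lone injection may give too little leak, and pushing it to 5 mg/kg can be fatal. The paired doses produce cortical leak, with limited evidence pointing to few deaths. Whether any advantage comes from repetition, total dose or elapsed time is unknown. Labs also report differing results, which is why I want this small pilot with our own lot.

The sheet will specify O55:B5 LPS at 0.5 mg/mL in PBS, given intraperitoneally under red light one hour after dark. It will list first-day weights, vehicle controls for both schedules and our approved humane endpoints.

A full day after dosing ends, I'll count survivors and inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. At 45 minutes I'll anesthetize, collect serum, perfuse and dissect, then divide dye per gram of cortex by dye per microliter of serum.

If neither arm works, I'll troubleshoot lighting, potency and the assay. If one injection gives convincing, survivable leak, I'll hand that over. If only the pair does, the group gets the two-evening protocol.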